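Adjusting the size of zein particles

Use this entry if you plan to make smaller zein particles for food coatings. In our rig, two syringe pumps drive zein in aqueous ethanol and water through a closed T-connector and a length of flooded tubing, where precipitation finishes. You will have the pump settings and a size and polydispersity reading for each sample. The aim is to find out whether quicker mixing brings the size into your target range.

Most people would first increase the total flow, and that is right here. Feed height matters when drops fall into a briskly stirred flask, but these liquids join inside full tubing, where nothing falls.

1. Hold the concentrations and flow ratio constant, so that the final composition stays the same.
2. Run three increasing total flow rates, since flow drives mixing in this connector.
3. Discard the first liquid after each change, because it was made at the previous setting.
4. Size replicate samples to distinguish change from scatter, and adopt a rate that meets your size and polydispersity targets.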